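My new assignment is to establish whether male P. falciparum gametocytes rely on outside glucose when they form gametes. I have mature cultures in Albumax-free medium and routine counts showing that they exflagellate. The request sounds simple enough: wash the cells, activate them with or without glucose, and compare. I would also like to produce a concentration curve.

My first instinct is to leave out serum, since it contains glucose. That would undermine the comparison, though. Without serum, exflagellation swings between experiments even when glucose is abundant, apparently because something else in serum helps. I need to retain a trace throughout washing and activation.

How much can I afford? Background is approximately serum fraction × serum glucose + culture glucose × rⁿ, with r the fraction remaining per wash and n the number of washes. Taking serum glucose as 5 mM, 10% gives 500 µM, beyond saturation at roughly 300 µM. At 0.1% I get 5 µM, a twentieth of the half-maximal concentration. Leaving 5% of an 11.1 mM medium at each of three washes adds only about 1.4 µM.

So I'll mix 10 µL human serum into each 10 mL of buffered, glucose-free RPMI, divide it, and supplement one portion with 2 g/L glucose. I'll wash the cells three times in their respective portions at 37°C, quickly and on matching schedules, since about 20 minutes of starvation substantially depletes ATP. Activation follows in the same media at room temperature with 100 µM xanthurenic acid. Twenty minutes later I'll count centres and normalise to a same-culture sample containing glucose and 10% serum. Rounded cells won't count, as deprived males round up before stalling.

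The evidence behind 0.1% is narrow. I'll test serum from 10% down to 0.1% and zero, with and without glucose, in at least three independent cultures, because one lucky serum-free day could fool me. My chosen level must consistently match the control with glucose and yield nothing without.

Holding that fixed, I'll fit a four-parameter curve across 0 to 0.1 g/L glucose and confirm that background sits well beneath the rising section. Returning glucose only at activation will check for wash injury.

Changing serum pool, strain or species, or adding Albumax, means recalibrating. I can claim nothing about fertility or extended culture.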